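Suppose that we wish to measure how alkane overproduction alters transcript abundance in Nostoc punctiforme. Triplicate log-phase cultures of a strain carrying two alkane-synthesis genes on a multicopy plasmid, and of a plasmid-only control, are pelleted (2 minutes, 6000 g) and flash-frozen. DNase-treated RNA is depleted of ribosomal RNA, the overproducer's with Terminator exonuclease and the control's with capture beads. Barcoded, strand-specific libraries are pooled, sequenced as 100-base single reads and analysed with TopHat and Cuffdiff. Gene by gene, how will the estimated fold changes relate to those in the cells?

Let's write each gene's read count as its abundance in the cell times its recovery through the preparation. A fold change works because recovery cancels between strains. Here we have depleted the two strains differently, so we need to ask whether it still does.

Capture beads remove ribosomal RNA by sequence and leave most messages alone. Terminator exonuclease selects by end chemistry, digesting RNA with an accessible 5′ monophosphate. That works cleanly for capped eukaryotic messages or intact bacterial primary transcripts with 5′ triphosphates, and it relies on the messages all having protected ends. Our Nostoc messages do not. Bacterial RNA is continually cleaved and stripped of pyrophosphate, so a substantial share carries a monophosphate. That share varies by gene, and along operons, where downstream segments may persist as processed pieces.

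How much would it take to mislead us? Suppose one unchanged gene is 80% protected and another 20%. In the overproducer alone we keep four times as much of the first as of the second, creating a fourfold relative distortion. Those numbers are illustrative, but differences of severalfold are plausible and rival the biology we are seeking. Normalisation removes only a common scale factor. Pooling the libraries doesn't help, and because all three replicates share the bias, Cuffdiff will readily call it significant.

So our estimates will be the true fold changes multiplied by an unknown, gene-specific preparation factor. Heavily processed transcripts will look falsely reduced in the overproducer, while mostly primary or structurally protected ones will look raised. Very large changes, such as those of the alkane genes, will probably keep their direction, but we cannot separate strain from method in these data. We should remake the libraries using the same depletion for all six samples, preferably capture beads, or check particular genes by RT-qPCR on undepleted RNA.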